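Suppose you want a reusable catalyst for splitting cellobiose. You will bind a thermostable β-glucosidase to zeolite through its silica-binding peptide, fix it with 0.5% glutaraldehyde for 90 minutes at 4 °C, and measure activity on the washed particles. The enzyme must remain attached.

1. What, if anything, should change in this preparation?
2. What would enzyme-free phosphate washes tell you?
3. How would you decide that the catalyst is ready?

1. Raise the glutaraldehyde to 10% (v/v), which stops detectable elution. At 0.5%, about half the enzyme stays removable by betaine, which releases the peptide.

2. They tell you nothing about crosslinking, because the peptide withstands pH 6 phosphate unaided.

3. Give an aliquot three five-minute, room-temperature rounds of 100 µL of 1 M betaine at pH 6, then assay eluates and particles. Treat an uncrosslinked control identically. Accept the catalyst when the control releases its enzyme and the crosslinked aliquot keeps its activity on the particles, with none detectable in the eluates.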